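When a model takes part of its structure for granted, any error in that part ends up in the numbers it estimates.

Rodent satiety, for example, is often scored as the wait after a meal divided by the meal's size. This presumes no baseline wait and no food left from earlier meals. Both get credited to the latest meal, so small meals seem unusually filling. What was left out has changed the meaning of what was measured.

**Exercise**

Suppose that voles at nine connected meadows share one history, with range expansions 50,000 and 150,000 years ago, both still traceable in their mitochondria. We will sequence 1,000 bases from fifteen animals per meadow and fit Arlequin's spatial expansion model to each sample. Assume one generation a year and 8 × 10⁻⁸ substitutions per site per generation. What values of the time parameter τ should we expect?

**Solution**

The calculation allows fewer past events than occurred, so its estimate must answer for more than it can represent. The ratio knows one meal, and this model knows one expansion. Pairwise differences should peak near 8 and 24, but τ doesn't add their contributions as the ratio does. It tends to follow whichever peak dominates locally. Expect some values near 8, some near 24, or both groups together, falsely suggesting separate histories.

The fit test can pass either way. Before interpreting τ, plot each meadow's observed and expected distributions, and check that peaks in the pooled distribution recur within meadows. Compare the data with 95% envelopes from 1,000 simulations each of one and two expansions. Then date each supported peak separately, rather than averaging τ.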